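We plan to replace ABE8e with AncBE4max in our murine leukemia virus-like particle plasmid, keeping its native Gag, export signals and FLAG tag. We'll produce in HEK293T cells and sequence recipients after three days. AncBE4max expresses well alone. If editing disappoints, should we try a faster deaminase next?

Your editor will be translated as the tail of another protein. A joined product can be scarce because of either part's coding sequence, however well the other performs alone. Here native Gag probably restricts supply, which the very fast ABE8e may tolerate. You could end up rejecting a good deaminase because too little was delivered.

Test packaging first. Order the fusion's Gag with human-optimized codons, preserving its amino acids, and leave the Gag-Pol helper alone. For AncBE4max, expect roughly twice the packaged editor. Make both versions in parallel, measure editor and p30 capsid by ELISA, and compare their ratios. Then run dose curves and compare several sites at a matched dose. If cargo doesn't rise, check fusion expression and titrate the fusion-to-helper ratio. If cargo and editing both rise, supply was limiting. Turn to the deaminase if extra cargo brings no extra editing.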